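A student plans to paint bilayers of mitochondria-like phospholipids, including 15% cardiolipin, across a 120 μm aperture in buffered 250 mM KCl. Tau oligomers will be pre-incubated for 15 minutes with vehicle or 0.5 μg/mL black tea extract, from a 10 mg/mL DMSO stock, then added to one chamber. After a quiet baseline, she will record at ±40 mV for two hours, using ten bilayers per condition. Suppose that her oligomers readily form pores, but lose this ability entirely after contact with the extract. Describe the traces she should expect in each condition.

Let's start with what the amplifier sees. An intact bilayer is an excellent insulator, so at ±40 mV we expect a nearly flat line close to zero, with a brief capacitive spike whenever we switch voltage. A pore adds a conducting path. As a rough illustration, one of 100 pS to 1 nS would carry 4 to 40 pA, well above a quiet baseline.

Now we should ask whether the extract could make its own leak, since tea polyphenols do associate with lipids. To confuse us, it would have to produce sustained currents or steps of several picoamps. At 0.5 μg/mL, we have roughly a micromolar or less of polyphenol, and less still if the mixture is diluted into the chamber. Substantial membrane disruption generally takes considerably more, and the negative charge from cardiolipin gives these neutral or weakly anionic compounds no special attraction. A leak is therefore unlikely, and an extract-only recording would readily confirm that. The stock is diluted 20,000-fold, leaving 0.005% DMSO, which is far too little to matter.

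We might also wonder about a painted membrane lasting two hours. Some will break, but 40 mV is mild for a 120 μm aperture, and rupture gives an abrupt, irreversible jump to amplifier saturation that we can distinguish from pore activity.

So with vehicle-treated oligomers, we expect a quiet baseline, a variable delay, and then step-like openings and closings in most of the ten bilayers. We may see flickering, several conductance levels and a staircase as more pores insert, with the current reversing sign when the voltage does. With extract-treated oligomers, we expect the traces to stay at baseline at both polarities for the full two hours, with no pore-like steps and a normal capacitance showing that the bilayer is still there.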